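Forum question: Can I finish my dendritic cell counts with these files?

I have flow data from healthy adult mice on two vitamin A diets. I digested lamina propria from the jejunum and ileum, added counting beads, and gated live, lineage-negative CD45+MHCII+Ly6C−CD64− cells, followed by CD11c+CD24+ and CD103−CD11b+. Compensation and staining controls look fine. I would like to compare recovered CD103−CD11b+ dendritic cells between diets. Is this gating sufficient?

Best answer: Yes, go ahead with those gates. What decides it is that your cells came from jejunum and ileum.

The same strategy runs into trouble in mouse colon. There, about 30% of the final gate expresses CD14 and is a blend of CD26+ dendritic cells and CD26− atypical macrophages. Those macrophages escape exclusion because they have no CD64, F4/80, CD88 or CX3CR1, while removing all CD14+ cells throws away real dendritic cells. Colon samples therefore need CD14 and CD26 read together.

Both of those CD14+ subsets are essentially absent from the small intestine at steady state, so your usual CD64 exclusion is adequate. You have no reason to stain more mice or apply a correction.

For each sample, divide the events in your final gate by the bead events, multiply by the number of beads added, and scale up for the fraction of the digest you stained. Keep the segments and gate placement consistent, treat each mouse as one replicate, and report the values as recovered CD103−CD11b+ dendritic cells.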